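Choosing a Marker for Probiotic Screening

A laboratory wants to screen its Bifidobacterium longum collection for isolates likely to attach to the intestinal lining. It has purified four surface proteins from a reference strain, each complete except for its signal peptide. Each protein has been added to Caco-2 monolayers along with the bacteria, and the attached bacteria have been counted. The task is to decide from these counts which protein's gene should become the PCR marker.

Ranking these proteins by inhibition could eliminate the best candidate. A complete adhesin may rejoin the bacterial surface while gripping the monolayer. Such bridging can overwhelm competition and increase attachment tenfold or more, so the ranking requires competitors that bind only the host.

First, test each tagged protein by flow cytometry against Caco-2 cells and intact bacteria separately, including antibody-only controls. Those that bind only the cells need no alteration. For those that bind both, express the predicted ligand-binding domain alone, adjusting its ends until bacterial staining reaches background while cell staining persists.

Next, compare fragment, complete protein and an irrelevant protein in parallel. Add each with the bacteria for one hour at 0.1–10 µg/ml, or higher if needed for fragment saturation. Calculate R as bacteria per cell divided by the irrelevant-protein value. Percent inhibition is 100 × (1 − R).

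Shortlist genes whose validated competitors inhibit, even where the complete protein increases attachment. Because paralogs may share host sites, confirm the choice by deletion and complementation where feasible.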